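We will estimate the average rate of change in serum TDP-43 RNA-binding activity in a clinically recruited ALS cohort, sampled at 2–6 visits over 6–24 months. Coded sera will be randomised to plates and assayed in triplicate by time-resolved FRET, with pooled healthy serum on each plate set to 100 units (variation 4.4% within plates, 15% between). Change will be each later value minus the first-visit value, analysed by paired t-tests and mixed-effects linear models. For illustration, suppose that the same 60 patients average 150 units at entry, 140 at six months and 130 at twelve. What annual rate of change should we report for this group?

Every change shares the first-visit reading, so its error makes a patient's differences correlated. This would create an average trend through regression to the mean if patients were selected for high initial activity, but recruitment is clinical, and plate randomisation keeps assay error unrelated to visit. Baseline noise therefore costs precision without biasing the mean change. The same 60 patients also fall by 10 units between months six and twelve, a comparison that does not use baseline at all. We will report an average decline of 20 units per year, about 13% of entry activity, with its 95% confidence interval from the mixed-effects model.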